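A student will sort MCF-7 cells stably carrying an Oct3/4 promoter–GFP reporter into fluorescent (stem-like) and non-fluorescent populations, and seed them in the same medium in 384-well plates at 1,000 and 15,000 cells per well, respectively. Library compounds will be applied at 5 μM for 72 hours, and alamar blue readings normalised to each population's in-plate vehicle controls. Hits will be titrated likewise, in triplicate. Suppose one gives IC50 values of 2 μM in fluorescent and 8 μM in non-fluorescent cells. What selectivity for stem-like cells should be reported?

Comparing IC50 values with alamar blue works best for subconfluent cultures that grow at similar rates, receive similar free drug concentrations and reduce the dye in proportion to cell number. These two populations are unlikely to meet those conditions together. A 384-well plate offers roughly 0.06 to 0.1 square centimetres per well, so 1,000 MCF-7 cells have room to divide for 72 hours, whereas 15,000 are at or near confluence from the start.

That difference can create selectivity by itself. A compound that blocks division leaves the sparse wells far behind their expanding vehicle controls, but barely changes crowded wells whose controls are also growing little. The dense wells also start with one-fifteenth as much compound per cell, which matters for lipophilic compounds that accumulate in cells or reactive ones that are consumed. Normalising to each population's vehicle control corrects the signal scale, but leaves these differences in response intact. Density needs to shift the IC50 only fourfold to explain the whole result, which is quite plausible across a fifteenfold seeding difference.

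The readout may add to the bias. Dense wells can exhaust much of the resazurin during an incubation chosen to give a good signal from sparse ones. Considerable cell loss then causes little fall in fluorescence, again raising the apparent IC50 of the non-fluorescent cells. Titrating hits in the same format would reproduce both effects.

The arithmetic ratio is 8/2, or fourfold, but it should not be reported as selectivity for stem-like cells, since identical cells seeded at these two densities could give it. The student should retitrate both populations at the same subconfluent density, within the dye's linear range, with time-zero readings to correct for growth rate. The gap may well shrink or disappear, and only what remains supports a selectivity claim.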